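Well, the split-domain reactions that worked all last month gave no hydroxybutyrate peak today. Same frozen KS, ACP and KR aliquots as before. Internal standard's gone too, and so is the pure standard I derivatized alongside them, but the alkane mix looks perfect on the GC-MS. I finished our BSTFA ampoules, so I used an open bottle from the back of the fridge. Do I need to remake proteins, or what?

No, keep your proteins. The old BSTFA has almost certainly been spoiled by moisture. Your pure standard vanished without ever meeting an enzyme, while the alkanes, which need no derivatization, show that the GC-MS is basically working.

Borrow or order sealed BSTFA with 1% TMCS, or use fresh MSTFA, which gives the same derivatives. Test just the hydroxybutyrate and internal standards first, using your usual method or 50 µL each of reagent and dry pyridine at 60 to 70 °C for 30 minutes. If the peaks return, carry on with your samples.

If they don't, suspect wet pyridine or incompletely dried samples, and replace the solvent. After that, change the inlet liner and trim the column, since active sites can destroy silyl derivatives while leaving alkanes looking perfect.

Hang on to today's vials, because the underivatized material is probably still there. Dry them gently under nitrogen and add fresh reagent, though I'd repeat any reactions you need accurate numbers from. In future, let the reagent reach room temperature before opening it, as a cold bottle collects condensation.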